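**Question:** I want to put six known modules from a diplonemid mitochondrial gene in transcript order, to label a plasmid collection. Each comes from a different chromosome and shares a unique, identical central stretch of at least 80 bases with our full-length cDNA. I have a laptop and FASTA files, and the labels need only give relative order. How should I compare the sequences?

**Best answer:** You would be recognising processed molecules by their resemblance to the originals, and anything sufficiently changed can escape such a search. An assay for a plant phenolic likewise overlooks it once cells attach a sugar. In diplonemids, clustered A-to-I and C-to-U editing can cut alignments short, leaving module ends that resemble extra mini-modules.

That may well happen here, but it misleads only if you infer boundaries or module numbers from the hits. Your six cores will match regardless, and trimming their edges cannot swap their positions.

Run ordinary BLASTN with the cDNA as query, in its sense orientation. Sort the six core hits by query coordinate and label the plasmids accordingly.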